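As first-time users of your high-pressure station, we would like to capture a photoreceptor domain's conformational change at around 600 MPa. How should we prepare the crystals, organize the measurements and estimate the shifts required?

Plan on a pressure series in a diamond anvil cell, and request about six eight-hour shifts, ideally two for feasibility on consecutive days and four on a later visit. The main uncertainty is whether your lattice will tolerate the conformational change.

For preparation, I would do the following.

- Bring at least 30 crystals, roughly 50 to 100 µm across, preferably diffracting to 2 Å or better at room temperature. Favour high symmetry, because the cell restricts rotation.
- Bring a few millilitres of mother liquor and concentrated precipitant. Pressure can dissolve crystals, so test soaks with a few percent extra precipitant at home, though some crystals need much more. Tell us the composition, since salts can crystallize and phosphate buffers shift considerably in pH.
- Work near 20 °C, because water close to 0 °C can freeze at little over 600 MPa.
- Handle the crystals under a suitable safelight. Both the alignment lamp and the ruby laser used to measure pressure may activate the protein, so send us its absorption spectrum and dark recovery time. An X-ray pressure marker is an alternative.

Load two or three differently oriented crystals per cell. Collect a dark ambient reference, then climb in steps of 50 to 100 MPa, waiting about ten minutes and taking a few weak images at each. A jump in unit cell dimensions often marks the transition. Collect full datasets near 200, 400 and 600 MPa, on either side of any jump, and after release. Repeat the key point on a fresh crystal, since chromophores are sensitive to radiation damage.

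For the estimate, allow two hours per attempt and assume one in three succeeds. Six good datasets then take 36 hours, and training and contingency bring that to 48. Crystals that survive several pressures will shorten it.

If diffraction disappears at the transition, the ramp may have outrun the lattice and left a disordered mixture of conformers. Hold a fresh crystal overnight well below the failure pressure, with two-thirds as a starting guess, then recheck the pressure and climb again. This may not work for your protein, so test it between the feasibility shifts, leaving the cell in the dark and off the beam for 12 to 16 hours. Otherwise, try a slower ramp, collect just below the transition, or change crystal form. If possible, run absorption spectroscopy under pressure beforehand, as knowing the midpoint could save you a shift.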